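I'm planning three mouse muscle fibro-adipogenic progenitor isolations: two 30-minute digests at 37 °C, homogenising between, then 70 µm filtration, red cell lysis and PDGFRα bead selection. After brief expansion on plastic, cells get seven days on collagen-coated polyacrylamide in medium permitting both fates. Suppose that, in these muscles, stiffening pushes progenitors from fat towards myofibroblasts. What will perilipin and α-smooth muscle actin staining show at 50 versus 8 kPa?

Your progenitor spends its first hour warm, sheared and losing the matrix it was attached to. It switches on stress genes and has some surface proteins clipped, then meets a filter, a brief lysis buffer and beads on its PDGFRα. Could that cost it one of its fates? To spoil the comparison, the damage would have to persist in most survivors through expansion and another week of culture. Dissociation stress fades over hours to days, receptors are replaced, and beads are diluted as cells divide. Badly injured cells mostly fail to attach, so I would expect a cost in yield, with both fates still available.

Next the cell spreads on plastic, which is far stiffer than either gel. It builds stress fibres, moves YAP and TAZ into the nucleus and starts leaning towards a myofibroblast. Over weeks or repeated passages, that state could become fixed enough to mask your effect. After brief expansion, it is more likely to raise background α-smooth muscle actin on both gels and narrow the difference somewhat.

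On transfer, the cell rounds up, grips collagen within hours and starts pulling again. At 8 kPa it feels something close to healthy muscle, while 50 kPa resists like fibrotic tissue. It then has seven days to accumulate lipid or build a contractile apparatus, and it is still experiencing that stiffness when you fix it.

On your supposition, 50 kPa should give a smaller fraction of perilipin-positive cells and more large, spread cells with α-smooth muscle actin in stress fibres. At 8 kPa, expect more rounded cells with perilipin-ringed droplets and weaker, more diffuse actin staining. Both gels will carry a mixture, with the two markers largely in separate cells, so score actin-positive fibres and perilipin-positive cells as fractions of all nuclei.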